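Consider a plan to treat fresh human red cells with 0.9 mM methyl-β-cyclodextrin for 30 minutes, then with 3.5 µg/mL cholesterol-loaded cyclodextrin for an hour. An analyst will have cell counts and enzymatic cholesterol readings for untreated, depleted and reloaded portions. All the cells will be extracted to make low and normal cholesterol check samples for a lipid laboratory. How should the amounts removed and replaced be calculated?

Use the bulk cholesterol assay, normalize to cell number, and take differences between the portions. The calculation follows from how the signal is produced.

The assay enzymes generate a colored or fluorescent product in proportion to the cholesterol in the well. Within the linear range, the signal is S = b + km, where b is the blank, k is the slope of the standard curve, and m is the amount of cholesterol. Hence m = (S − b) / k. If the well receives a fraction f of the extract from N cells, the content per cell is C = m / (fN).

Nothing in this expression depends on where cholesterol sat in the membrane. That becomes a problem when normal content is taken to mean normal deformability, since cells reloaded this way still lack their cholesterol-enriched rim domains and pass poorly through 1.2 µm filters. Here, however, every cell is destined for an extract. The amount of cholesterol is the only property the check samples need, and it is exactly what the assay measures.

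1. Wash each portion thoroughly, so that cholesterol carried by dissolved cyclodextrin is not counted as cellular.
2. Count the cells after the last wash, so that cell loss is not mistaken for depletion.
3. Extract the lipids from all portions in the same way.
4. Read replicate wells alongside blanks and standards, diluting any extract that falls above the linear range.
5. Calculate C for the untreated, depleted and reloaded portions, and call these U, D and L.

The amount removed per cell is U − D, and the amount replaced is L − D. The fraction of the loss made good is therefore (L − D) / (U − D), which should be close to one with this regimen. Report those figures and label each extract with its measured cholesterol concentration.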